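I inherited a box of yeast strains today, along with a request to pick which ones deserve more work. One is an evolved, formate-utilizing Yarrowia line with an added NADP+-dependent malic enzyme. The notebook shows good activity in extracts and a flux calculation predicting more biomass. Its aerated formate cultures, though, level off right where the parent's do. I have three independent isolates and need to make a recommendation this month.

If I wrote "NADPH isn't limiting" now, I might be mistaking a canceled benefit for an absent one. Formate already hampers complex IV, and more NADPH could push reactive oxygen species (ROS) higher still. Nothing in that notebook would show it.

So I need four conditions: each strain with 10 mg/L butylated hydroxytoluene, and each with acetone alone. I'll use all three isolates, check that the parent tolerates the dose, and passage the flasks alongside carbon-free controls so reserves don't fool me.

What matters most is the engineered-to-parent biomass ratio with scavenger divided by the same ratio without it. I want that above one, judged by a log-scale interval, and I want the protected engineered cells actually ahead of the protected parent.

The evidence is slim and other labs' findings go both ways, so I'll measure ROS myself with 20 µM dichlorofluorescin diacetate for 30 minutes, normalized to density. If a rescue appears and menadione preconditioning reproduces it, I'll recommend adding cytosolic superoxide dismutase. Stubbornly high ROS settles nothing. If ROS was never raised, or drops without extra growth, I'll look at flux, ATP and assimilation.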